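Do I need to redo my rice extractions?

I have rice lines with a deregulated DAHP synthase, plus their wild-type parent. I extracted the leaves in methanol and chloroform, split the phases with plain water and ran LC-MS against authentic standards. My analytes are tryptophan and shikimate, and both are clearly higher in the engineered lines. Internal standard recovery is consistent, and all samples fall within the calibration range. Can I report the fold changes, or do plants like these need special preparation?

**Best answer**

You can report them, because water partitioning suits both of your analytes.

Special preparation becomes necessary when someone measures phenylalanine or its immediate precursors in such plants. Deregulating DAHP synthase can build up a large arogenate pool, and the mild acidity of an unbuffered extract converts much of it to phenylalanine, which then reads too high. Prephenate similarly becomes phenylpyruvate. For phenylalanine, you would split the phases with pH 10 buffer, keep the extract alkaline and separate arogenate chromatographically, since it also gives phenylalanine ions in the spectrometer.

You are measuring tryptophan and shikimate, and those reactions neither produce nor consume either one. Your leaves could be full of arogenate without this affecting your comparison, so repeating the work at pH 10 would gain you nothing.

Carry on as usual. Confirm each peak against its standard's retention time, normalise to the internal standard and fresh weight, and divide each line's mean by the wild-type mean. Give confidence intervals based on independent plants, and treat the increases as biological.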